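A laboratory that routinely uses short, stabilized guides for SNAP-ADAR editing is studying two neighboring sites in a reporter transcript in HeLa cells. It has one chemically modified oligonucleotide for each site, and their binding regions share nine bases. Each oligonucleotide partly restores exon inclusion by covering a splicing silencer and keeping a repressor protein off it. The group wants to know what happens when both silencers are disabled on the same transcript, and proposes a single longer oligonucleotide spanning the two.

Simply mixing the existing oligonucleotides could give the false impression that disabling the second silencer adds nothing, when few transcripts ever had both silencers securely covered.

Mixing is a reasonable first step in the laboratory's editing work. Short SNAP-ADAR guides appear to bind briefly and leave a lasting base change, so two of them can use the same stretch in succession. Redesigning such guides merely because they overlap may waste effort.

The deciding fact here is that each oligonucleotide acts by covering its site. It leaves no chemical mark, and the repressor can return as soon as it departs. Disabling both silencers therefore requires simultaneous coverage, and the nine shared bases can pair with only one oligonucleotide at a time. The conventional concern about competition applies.

The group should proceed with its longer oligonucleotide, making sure that it covers both silencers and leaves the splice sites free. It should compare this with each original oligonucleotide and a scrambled control at matched total doses, then measure exon inclusion by RT-PCR as included product divided by included plus skipped product.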